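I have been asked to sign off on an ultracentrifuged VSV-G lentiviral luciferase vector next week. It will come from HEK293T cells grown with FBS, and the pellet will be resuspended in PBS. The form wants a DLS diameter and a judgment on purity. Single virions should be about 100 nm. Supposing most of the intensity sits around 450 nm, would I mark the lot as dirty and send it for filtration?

No, because that is where clustered vector appears when serum protein is scarce relative to virus. A 0.2 µm filter would throw product away, about half the p24 in PBS-diluted harvest. I'll size it unfiltered, then dilute aliquots tenfold in calcium-free PBS with and without 10% FBS, which disperses the clusters. I'll promptly read both against matching blanks, before and after filtration, at fixed settings. If serum collapses the large peak and the signal above the blank survives filtering, I'll write "clustered vector" on the form.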